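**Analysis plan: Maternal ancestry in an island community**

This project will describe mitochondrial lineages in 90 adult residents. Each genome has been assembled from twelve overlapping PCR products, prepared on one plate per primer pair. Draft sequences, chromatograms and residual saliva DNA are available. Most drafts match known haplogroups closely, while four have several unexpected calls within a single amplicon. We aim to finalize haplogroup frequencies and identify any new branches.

**Screening.** We will list extra and missing variants and ask whether a second lineage explains them along amplicon boundaries. Coding transversions and indels will score 3, ordinary coding transitions 2, coding hotspots and ordinary control-region changes 1, control-region hotspots 0.5, and unstable control-region repeat lengths 0. Excluding private variants, we will total conflicts against each lineage and keep the smaller sum. Scores from 3 will trigger retesting, although lower scores cannot exclude swaps between relatives.

**Retesting.** From original DNA, we will re-amplify and sequence the complete discordant amplicon with its overlaps, plus at least one majority amplicon that separates the lineages. Both are required because the discordant amplicon would also reproduce if the other eleven belonged to another resident.

**Decisions.** Each product will be classified independently. A discordant amplicon that now matches the confirmed majority will be replaced whole. A changed majority will require complete resequencing. Private variants will be accepted when both sides reproduce within one lineage. Persistent conflict will prompt checks for contamination and nuclear copies. Before counting haplogroups, we will review markers, overlaps and possible reciprocal swaps.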